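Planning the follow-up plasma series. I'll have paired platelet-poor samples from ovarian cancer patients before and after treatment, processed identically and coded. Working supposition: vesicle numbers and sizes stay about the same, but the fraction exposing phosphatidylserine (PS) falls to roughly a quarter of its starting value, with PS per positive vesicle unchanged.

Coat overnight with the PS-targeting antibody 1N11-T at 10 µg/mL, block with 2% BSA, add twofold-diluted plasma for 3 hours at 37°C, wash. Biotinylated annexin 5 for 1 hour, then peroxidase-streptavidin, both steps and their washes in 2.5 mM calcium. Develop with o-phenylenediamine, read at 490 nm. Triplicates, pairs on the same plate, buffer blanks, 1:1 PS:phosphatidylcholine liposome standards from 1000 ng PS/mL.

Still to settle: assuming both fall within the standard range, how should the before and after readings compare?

The signal depends on two recognition steps: 1N11-T captures PS-exposing vesicles, and annexin 5 reports the accessible PS on them. With size and PS per positive vesicle unchanged, each captured vesicle should contribute about the same signal before and after treatment. The reading should therefore follow the concentration of positive vesicles.

One concern is that vesicles might stick to the wells regardless of PS, making the assay report total abundance, which stays constant. Sticking alone would not suffice, however, because those vesicles must also retain the detection reagents. Annexin 5 binds PS-negative membranes poorly at 2.5 mM calcium, and BSA blocking and washing further limit adsorption. If a PS-independent background made up a tenth of the starting signal, the after reading would be about 33% of the before reading instead of 25%. Background would have to supply a third of the starting signal to reduce the fall to twofold, and nothing here suggests that much. Buffer blanks do not measure this contribution, but a few plasma wells developed with EDTA in place of calcium would estimate it.

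Another consideration is that 1N11-type antibodies engage PS through β2-glycoprotein I. Twofold-diluted plasma supplies this protein abundantly, so it is unlikely to limit capture in either sample, although the liposome standards need it in their diluent. Any PS masked by the capture complex should be a similar proportion in both members of a pair, leaving their ratio largely intact.

The after-treatment sample should therefore read roughly a quarter of its paired before-treatment value, expressed as PS equivalents from the standard curve. Raw absorbance at 490 nm will also fall, but will show the same fourfold difference only after blank subtraction and where the response is linear.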